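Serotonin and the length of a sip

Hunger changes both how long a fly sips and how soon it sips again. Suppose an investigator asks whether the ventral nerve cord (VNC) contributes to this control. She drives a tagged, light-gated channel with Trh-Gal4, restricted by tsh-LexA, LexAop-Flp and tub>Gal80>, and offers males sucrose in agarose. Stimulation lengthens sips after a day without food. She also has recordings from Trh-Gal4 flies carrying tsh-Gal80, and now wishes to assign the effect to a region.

Standard practice labels these lines "VNC" and "brain" and credits whichever shows the effect. The flaw is that the first line can retain a few brain neurons, in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters. Those SEL cells occupy the position of known sugar-responsive neurons and could plausibly influence sucrose intake. Even opposite results from the two lines leave the location open, since a small subset of brain neurons may oppose the population as a whole.

Begin with anatomy. Image the channel's tag alongside a serotonin stain in the genotype used for behavior, and count SEL and PLP cells in several animals. Presume that both groups are activated unless the images exclude them.

Then make the claim match the labeling. Where both are present, state that activating VNC neurons together with a few SEL and PLP neurons lengthened sips in starved males.

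A narrower claim requires another experiment. The SEL identification rests only on position, and the three contributions have not been separated. Test SEL cells with a selective driver, or eliminate brain expression and repeat the recordings. Assign the effect to the VNC only when it survives in animals whose brains are verifiably unlabeled.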